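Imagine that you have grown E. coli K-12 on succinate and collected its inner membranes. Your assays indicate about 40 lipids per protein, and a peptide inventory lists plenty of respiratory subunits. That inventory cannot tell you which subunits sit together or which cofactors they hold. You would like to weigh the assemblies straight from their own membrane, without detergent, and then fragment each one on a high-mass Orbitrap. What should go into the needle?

Let the lipid ratio choose your additive. Liposome recipes tell you to remove glycerol and add a strong supercharger, but they must disperse up to 1,000 lipids per protein. You have forty. Your crowded vesicles also tend to clump, and each fragmentation spectrum needs around 2,000 microscans of steady spray. Plain glycerol addresses both needs, supercharging mildly while stabilizing the membrane.

So make 100–200 nm vesicles by nitrogen cavitation, wash them on a 100 kDa filter, and load about 300 μg/mL protein in 500 mM ammonium acetate with 5% (v/v) glycerol. Spray from an uncoated 4–5 μm tip with a platinum wire at 1.2–1.5 kV. Begin near −160 V desolvation and 300 °C, leaving just 5 V in the collision cell. Complexes must emerge in the source so that you can isolate them for electron-capture and collisional fragmentation.

Five percent is a starting value, and the lipid explanation remains unproven. Run a glycerol-free portion at identical settings, and ask which sample resolves more complexes and sprays to the end.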